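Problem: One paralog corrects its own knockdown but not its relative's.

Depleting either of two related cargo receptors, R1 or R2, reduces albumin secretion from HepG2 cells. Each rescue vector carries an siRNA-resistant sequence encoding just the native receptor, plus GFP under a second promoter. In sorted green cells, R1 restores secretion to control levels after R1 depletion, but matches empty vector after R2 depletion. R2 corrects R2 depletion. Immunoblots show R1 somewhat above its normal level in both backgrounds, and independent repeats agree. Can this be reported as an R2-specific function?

Yes. This pattern can mislead when the rescuing protein is a fusion, because a tag may leave enough function for self-rescue and too little to replace a paralog. Such a failure has to be retested with untagged protein. Here GFP comes from its own promoter and the receptors carry nothing extra, so that concern does not apply. Analyze the existing data in the usual way.

1. Normalize secreted albumin to cell number and collection time, treating each independent experiment as one replicate.
2. Plot every rescue beside its empty-vector knockdown and the control cells. Give the differences with confidence intervals, so that readers can see how much partial recovery the data would allow.
3. Present R1's correction of its own knockdown. This establishes that the vector makes working receptor.
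4. Present R2's correction of the R2 knockdown. This establishes that the defect comes from losing R2 and can be reversed.
5. Include the immunoblot. It shows that R1 was adequately expressed in the very cells where it failed to help.
6. State the conclusion for the direction and readout tested. These data do not address whether R2 can replace R1, or whether the receptors overlap for other cargo.

Suitable wording is: "Native R1 restored albumin secretion after depletion of R1 but not of R2, whereas R2 corrected its own depletion. These results support a function of R2 in albumin secretion that R1 does not supply at the expression level tested in HepG2 cells."

No new constructs are needed to make this claim.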